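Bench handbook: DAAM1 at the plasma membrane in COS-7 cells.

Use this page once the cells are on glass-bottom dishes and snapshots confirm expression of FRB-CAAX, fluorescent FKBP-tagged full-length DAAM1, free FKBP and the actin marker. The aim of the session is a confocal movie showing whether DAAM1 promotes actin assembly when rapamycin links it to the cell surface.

1. Pilot rapamycin alone. If only free FKBP relocates, actin is probably holding DAAM1 back, so continue.
2. Combine 500 nM latrunculin A, which releases DAAM1, with 1 µM rapamycin, which captures it.
3. Check every minute for actin nodes and membrane DAAM1. Allow about 15–20 minutes, but trust these signs, because the timing is only lightly tested.
4. Wash three times within three minutes in warm medium containing 1 µM rapamycin, removing latrunculin while maintaining anchoring.
5. Record immediately, because actin regrows within minutes. Compare with identical treatment lacking rapamycin.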